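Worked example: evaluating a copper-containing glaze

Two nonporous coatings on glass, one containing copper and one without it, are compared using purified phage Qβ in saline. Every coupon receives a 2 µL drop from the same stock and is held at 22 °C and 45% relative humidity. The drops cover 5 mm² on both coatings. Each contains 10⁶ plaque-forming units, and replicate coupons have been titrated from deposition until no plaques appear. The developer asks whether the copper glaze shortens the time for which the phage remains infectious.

Identical drops can mislead when they bead on one material and spread on another, because virus packed into a smaller wetted area stays detectable longer. Here the footprint is 5 mm² on both coatings. Both therefore start at 2 × 10⁵ units/mm², and the ordinary direct comparison is valid. The inocula need no adjustment.

Analyze the data as follows.

1. Convert plaque counts to infectious units per coupon, allowing for dilution, plated volume and elution volume. Use the samples taken at deposition to confirm that recovery is comparable and that both series begin several logs above detection.

2. Set one detection limit for both coatings. Treat coupons with no plaques as lying below that limit, rather than discarding them or entering zero as a measured titer.

3. Fit log titer against log time for each coating, allowing curvature. Leave time zero out of the fit because it has no logarithm, and inspect the residuals to see that the curve follows the late samples.

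4. Find the time at which each fitted curve crosses the detection limit. Obtain confidence intervals, for example by resampling replicate coupons within each sampling time and refitting.

5. Divide the survival time on the copper glaze by that on the control, and calculate an interval for this ratio from the same resamples.

6. Report both times and their ratio, together with dose, drop volume, footprint, suspending liquid, temperature and humidity.

If the ratio's interval lies wholly below one, conclude that the copper glaze shortens survival under these conditions. Metal ion release can do this at equal wettability, although survival curves alone do not establish the mechanism. If the interval includes one, state that no difference was resolved and give the range of effects still compatible with the data.

The conclusion applies to this phage dried from saline. Claims about soiled or continuously wet surfaces require their own measurements.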